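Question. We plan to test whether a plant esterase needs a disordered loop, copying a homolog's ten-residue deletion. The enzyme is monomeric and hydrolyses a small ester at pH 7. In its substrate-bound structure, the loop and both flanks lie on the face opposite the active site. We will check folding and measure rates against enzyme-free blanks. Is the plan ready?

Model answer. Spontaneous hydrolysis is the obvious concern, but the blanks account for it.

Borrowed boundaries raise the possibility that one change removes two functions, much as making GFP lysine-free to escape degradation also lowers its abundance, possibly by misfolding it. In fish polymerase θ, the customary loop 2 deletion takes a primer-binding arginine too, and so exaggerates the loop's role in hairpin extension.

That error requires a substrate contact within or beside the cut. Here the loop and its edges are across the protein from a small substrate, so there is no such contact to lose. The plan is ready. Make the deletion as published, confirm folding, and compare its blank-corrected rates with wild type.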